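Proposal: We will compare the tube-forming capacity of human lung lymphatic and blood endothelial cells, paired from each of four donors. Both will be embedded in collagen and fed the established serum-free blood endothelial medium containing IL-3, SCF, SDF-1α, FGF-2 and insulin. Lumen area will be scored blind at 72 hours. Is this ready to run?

Review: Donor variation is the obvious objection, but pairing deals with it. My concern is that different candidates share a default chosen for just one. Scores then partly measure how well the default fits. In gene prediction, training two programs with the same long stretches of flanking DNA can, for reasons unknown, handicap one while sparing the other.

Your default is the medium, and it may make lymphatic cells seem intrinsically poor builders. With those five factors, human dermal lymphatic cells mostly produce cords that appear to break up, possibly through excess contraction and regression signals. Whether lung cells do so needs checking.

Please first pilot both lineages with and without 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin, supplied from the first feed and refreshed at 48 hours. Dermal lymphatic cells so treated form open, branched networks by 72 hours, on mainly visual evidence from one laboratory. If confocal cross-sections show the same rescue in yours, carry both media into the full comparison.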